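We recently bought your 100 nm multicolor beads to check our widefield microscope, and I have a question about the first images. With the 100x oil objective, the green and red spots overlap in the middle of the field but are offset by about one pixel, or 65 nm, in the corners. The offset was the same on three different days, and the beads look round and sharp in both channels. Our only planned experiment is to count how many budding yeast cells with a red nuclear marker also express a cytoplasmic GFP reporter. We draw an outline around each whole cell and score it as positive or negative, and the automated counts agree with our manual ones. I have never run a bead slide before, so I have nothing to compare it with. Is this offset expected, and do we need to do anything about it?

Yes, this is expected, and you don't need to correct it. A stable offset that is absent in the center and reaches about one pixel in the corners is typical of lateral chromatic aberration, meaning that the optics magnify the two colors very slightly differently. Even good objectives show it.

- Your 65 nm shift is well below the roughly 200 to 250 nm resolution limit and tiny beside a 4 to 5 µm yeast cell, so it won't affect your scoring.
- Channel registration would matter only if you later measured fine colocalization or distances between red and green spots.

Save these images and settings as a baseline, and keep the slide in the dark to recheck after a service or objective change. You can go ahead with your counts.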